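In Huh7 cells transfected with hepatitis B replicons carrying mutations in core's arginine-rich domain, adding a polymerase plasmid reportedly tends to leave fewer cells with mainly nuclear core than the replicon alone does. Too much polymerase plasmid reportedly weakens nuclear accumulation compared with a low dose. Polymerase is supplied because this domain overlaps the polymerase gene, and most such mutants cannot replicate alone. Dosing for maximal rescue of replication, however, risks understating a nuclear phenotype.

**How much polymerase plasmid should I use?**

Start below one-fifth of the core mutant plasmid's mass, and include a control without added polymerase. This is a workable recipe, not known to be better than other ratios. At least one strong nuclear phenotype stays visible at this dose, though the nuclear share reportedly still tends to drop. DNA synthesis is only partly restored, which may reflect the core mutations themselves rather than too little polymerase.

**Does polymerase hold core in the cytoplasm?**

That is possible but unproven. Restoring DNA synthesis could instead change capsid maturation, and with it the movement of core into or out of the nucleus. The control without added polymerase is useful either way.

**Can I assume that wild-type core is cytoplasmic?**

No. Wild-type core can be substantially nuclear in Huh7 cells, especially early or at low expression, and also in mouse liver. Establish your own wild-type baseline with matched dose, timing and antibody, and check that mutants express comparably.

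**Does this apply to other setups?**

The drop reportedly also occurs when the helper is a core-deficient viral genome, although a strong nuclear phenotype survives that too. The one-fifth guide is unproven for subtle phenotypes, other vectors and other cells, so check your dose in those cases.

**How do I check my dose?**

Transfect a fixed amount of a known nuclear mutant, and wild type in parallel, with and without your intended polymerase dose, balancing with empty vector. Score coded samples at one time point with one antibody. Compare core levels by Western blot, and match them before interpreting a shift.

If the nuclear share holds for both, use that dose and keep the control without added polymerase for every mutant. If it falls for either, lower the dose, and call a mutant cytoplasmic only when it is also cytoplasmic without added polymerase.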